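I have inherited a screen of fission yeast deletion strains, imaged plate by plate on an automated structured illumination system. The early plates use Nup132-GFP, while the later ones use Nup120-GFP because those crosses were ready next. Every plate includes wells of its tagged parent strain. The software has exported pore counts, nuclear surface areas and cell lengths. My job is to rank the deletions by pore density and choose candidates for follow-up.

The natural first move is to sort the whole table by density and take the extremes, perhaps after adjusting for brightness. But that could fill one end of my ranking with strains that merely share a tag. Counts depend reproducibly on which nucleoporin is labeled, and brightness does not predict the shift. It is no guarantee that both of mine sit in the same subcomplex.

The parent wells give me what I need. I will select cells at a comparable stage, confirm that detection settings stayed fixed, and compute count over area for every nucleus. Then I will divide by the mean for the same-marker parent on that plate. Those ratios are what I should rank, with independent repeats, since even one marker varies from run to run.

The later tag also needs its own baseline, so I will image the two parents together on several days. I cannot borrow a conversion factor, as the effect is unexplained and has had little testing across pipelines. To confirm a candidate, I will rebuild it with the other tag and compare the two mutant-to-parent ratios.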